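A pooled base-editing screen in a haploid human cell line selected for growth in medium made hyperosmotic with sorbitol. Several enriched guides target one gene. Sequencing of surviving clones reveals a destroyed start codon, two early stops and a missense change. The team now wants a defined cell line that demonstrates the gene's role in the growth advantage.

Begin with what the screen measures. A guide becomes enriched when cells carrying its edit outgrow the rest. Writing w for growth in the sorbitol medium, the data suggest that w(edit) > w(parent).

Validation by removing the gene tests whether w(deletion) > w(parent). To treat these as the same claim, you must assume that w(edit) = w(deletion).

Nothing in the screen establishes that equality. A base edit leaves nearly all the sequence present, and downstream initiation or exon skipping might yield an active product. The order w(edit) > w(parent) > w(deletion) is therefore possible. Matching behaviour on a reporter or another stress cannot exclude it, because neither measures w.

Hence you must measure the edit itself. Install the exact observed changes, including the missense and an apparent null, at the endogenous locus in fresh parental cells. Grow them alongside mock-edited cells, the surviving clones and, optionally, a deletion, in both the screening medium and normal medium. An edit that reproduces its survivor's growth is sufficient, regardless of the deletion.

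This argument shows that reversal is possible without saying how likely it is. If the deletion matches under selection, you can use it thereafter.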